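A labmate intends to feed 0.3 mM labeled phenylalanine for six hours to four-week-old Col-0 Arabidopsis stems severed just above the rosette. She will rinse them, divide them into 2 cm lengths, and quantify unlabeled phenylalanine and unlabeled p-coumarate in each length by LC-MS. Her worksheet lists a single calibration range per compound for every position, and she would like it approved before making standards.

The calibration is suitable. Separate ranges become a concern when measuring the labeled forms, which this feed leaves some twenty to thirty times more concentrated in the lowest segment than in the others. Standards suited to the base can then miss upper-stem levels. Her analytes, however, are the unlabeled pools, and under these conditions those are similar from bottom to top. Extra curves would add work without improving her answer. She should prepare one range for each compound and run every segment against it.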